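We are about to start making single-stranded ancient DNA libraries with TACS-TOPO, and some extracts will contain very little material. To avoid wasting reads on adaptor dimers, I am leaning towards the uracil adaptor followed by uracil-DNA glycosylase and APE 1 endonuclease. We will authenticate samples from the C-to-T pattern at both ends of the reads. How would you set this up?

I would change the adaptor and skip both enzymes. Your proposed combination strips the 3′ C-to-T signal from ancient TACS-TOPO libraries. Because yield, mapping rate and the 5′ signal still look right, you could end up doubting a genuine sample.

Have the first adaptor made with a dSpacer, a stable base-free residue, where its 5′-proximal uracil would be. It should be short, HPLC-purified and 5′-phosphorylated. Add 1 µL of 25 µM stock per 25 µL ligation. Both ends will retain their damage. The cost is weaker dimer suppression at very low input, so put your scarcest libraries on a gel before sequencing.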